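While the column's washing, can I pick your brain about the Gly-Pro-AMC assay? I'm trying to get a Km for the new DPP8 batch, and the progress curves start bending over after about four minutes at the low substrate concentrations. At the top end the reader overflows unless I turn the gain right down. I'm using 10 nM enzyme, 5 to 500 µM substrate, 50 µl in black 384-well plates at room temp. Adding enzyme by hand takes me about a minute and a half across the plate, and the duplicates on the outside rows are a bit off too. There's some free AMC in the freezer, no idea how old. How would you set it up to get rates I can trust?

Drop the enzyme to about 1 nM. The bending is most likely substrate depletion, and less enzyme should fix both that and the overflow while making your pipetting lag matter less. Try 0.5, 1 and 2 nM first, checking that rates scale, and fit only the first 10% of conversion. If curves still bend at low conversion, suspect enzyme loss. Including 0.1 mg/ml BSA, 0.01% Tween 20 and 1 mM DTT helps.

Put 25 µl of 2× substrate in the wells and start with 25 µl of 2× enzyme by multichannel, a few rows at a time, with everything at reader temperature. Spin briefly and read every 30 seconds for 15 to 20 minutes at about 360/460 nm. Fill the outer two rows and columns with buffer and leave them unused.

Use eight to twelve substrate concentrations in triplicate, with constant DMSO and no-enzyme blanks. Extend to 1 or 2 mM if Km comes out above about 100 µM, and fit Michaelis-Menten directly.

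The old AMC is probably fine if kept dry and dark, and is good enough for setting one fixed gain. Km doesn't depend on its absolute concentration, but buy fresh for kcat. Spike the same amount into each substrate concentration too, so you can correct for any signal suppression at the top end.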